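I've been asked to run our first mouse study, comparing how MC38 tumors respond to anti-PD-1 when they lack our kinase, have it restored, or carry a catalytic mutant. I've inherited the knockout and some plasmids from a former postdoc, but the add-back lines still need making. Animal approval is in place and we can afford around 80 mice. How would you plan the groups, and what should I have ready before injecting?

I'd use four lines: parental plus empty vector, and knockout plus empty vector, wild type or catalytic mutant. Give each anti-PD-1 or isotype, with eight mice per group. That leaves 16 for a pilot of tumor take and growth, though it will only resolve large effects.

Before injecting:

1. Sequence the plasmids and confirm the knockout by genotype and blot. If Cas9 and guide persist, make the cDNAs guide-resistant.
2. Make polyclonal add-backs with matched, near-endogenous expression, using mouse cDNA. Avoid GFP and luciferase, and match Cas9 and selection markers, since foreign proteins can provoke rejection.
3. Confirm that wild type restores substrate phosphorylation and the mutant doesn't, diluting wild-type lysate into knockout lysate to check you could detect under 10% of normal signal. Some ATP-binding lysine mutants, such as LKB1 K78I, retain a little activity, which might restore the anti-PD-1 response and make it look kinase-independent. If yours leaks, make and test a DFG aspartate mutant instead.
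4. Compare growth and interferon gamma induction of MHC-I and PD-L1. If wild type fails to rescue a defect, suspect the clone and make a pooled knockout.
5. Test for mycoplasma and rodent pathogens, and bank early passages.

Inject 500,000 cells subcutaneously into C57BL/6 mice. Randomize at 50 to 100 cubic millimeters, then give 200 micrograms of antibody intraperitoneally every three days for three or four doses. Mix treatments within cages, measure blind three times weekly, and test the genotype by treatment interaction.

If pilot growth is very variable, drop the parental arms and use ten per group, keeping the key comparison between add-backs.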